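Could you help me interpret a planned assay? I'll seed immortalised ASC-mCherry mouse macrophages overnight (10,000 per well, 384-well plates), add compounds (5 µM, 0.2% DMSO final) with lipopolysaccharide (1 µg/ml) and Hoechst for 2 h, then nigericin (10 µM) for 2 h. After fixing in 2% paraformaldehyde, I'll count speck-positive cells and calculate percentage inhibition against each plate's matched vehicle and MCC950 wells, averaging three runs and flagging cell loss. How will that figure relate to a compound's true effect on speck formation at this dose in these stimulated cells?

The obvious reading is that your percentage inhibition estimates how much each compound reduces speck formation at 5 µM, on a scale where vehicle is 0% and MCC950 is 100%.

Could the DMSO distort that, given that it can dampen NLRP3 activation? It would have to differ between wells, or suppress the response so much that little assay window remained. At 0.2%, it is well below the percent-level concentrations where substantial suppression is expected. Your vehicle and MCC950 wells also contain the same amount for the same time, so any small solvent effect is already in the baseline you normalise against.

The straightforward reading therefore holds, and your three-run average should track the true effect within ordinary replicate scatter. For example, if 60% of cells have specks with vehicle, 4% with MCC950 and 32% with a compound, that compound scores 50%. Inactive compounds will sit near zero, those matching MCC950 near 100%, and enhancers below zero, with your cell-loss flag marking wells where toxicity makes the count unreliable.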